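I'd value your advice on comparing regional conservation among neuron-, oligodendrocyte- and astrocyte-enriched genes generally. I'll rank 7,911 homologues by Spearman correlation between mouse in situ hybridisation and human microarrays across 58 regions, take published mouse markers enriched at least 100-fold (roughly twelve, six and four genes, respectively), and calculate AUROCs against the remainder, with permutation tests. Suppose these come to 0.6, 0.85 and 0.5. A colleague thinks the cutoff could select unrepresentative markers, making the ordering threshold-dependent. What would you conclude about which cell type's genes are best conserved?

Let's start with how a gene reaches our list. The cells behind published markers are typically dissociated, then sorted or panned. Dissociation strips processes and induces stress genes, while the antibody or reporter selects a subpopulation. Carry-over matters too: just 1% contamination of the comparison cells caps apparent enrichment near 100-fold. So our cutoff favours abundant, exceptionally exclusive transcripts and partly reflects preparation purity.

Could that selection change the ordering? Quite easily. Our six oligodendrocyte genes are probably mostly myelin genes, all tracking how much myelinated fibre each region contains. That strong shared pattern should survive both tissue dissection and in situ staining, so we may be measuring one anatomical feature six times. Abundance can also work against a gene, because enzymatic in situ staining saturates and flattens regional differences. A couple of flat or poorly probed genes could put our four astrocyte markers at 0.5.

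Now let's size the uncertainty. Under the null, an AUROC's standard error is roughly one over the square root of twelve times the marker count, giving 0.08 for neurons, 0.12 for oligodendrocytes and 0.14 for astrocytes. The 0.85 sits about three standard errors above chance, although co-regulation makes that optimistic. Its gaps from the other two are only about two standard errors each, and neurons and astrocytes are indistinguishable. Permuting against the remainder tests neither those gaps nor whether 22 extreme genes represent their classes.

So your colleague's concern holds. We can say that these six oligodendrocyte markers look unusually well conserved, but we can't yet say which cell type's genes are best conserved generally, or that astrocyte genes are poorly conserved. Let's repeat at 20-, 10-, 5- and 3-fold, examine conservation against continuous enrichment, match backgrounds for expression and regional variance, and compare classes directly, resampling co-expression clusters. If oligodendrocytes still lead across those broader sets, we can make the general claim.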